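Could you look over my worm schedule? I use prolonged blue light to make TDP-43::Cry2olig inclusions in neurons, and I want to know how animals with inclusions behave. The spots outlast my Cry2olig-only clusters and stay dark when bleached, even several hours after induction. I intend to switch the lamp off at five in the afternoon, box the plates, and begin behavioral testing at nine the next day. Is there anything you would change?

Shift illumination so that it ends at nine, and finish testing within six hours. These inclusions can remain immobile that long yet disappear at roughly twelve hours, so your sixteen-hour gap could leave mostly nuclear signal. A brief bleaching measurement misses such slow loss.

That timing is approximate and other labs' findings vary, so check your strain. Count neurite inclusions in fresh animals at lights-off and 1, 6, 12, 16 and 24 hours later, subtracting counts from never-illuminated siblings. Book future tests while nearly all remain, and image siblings at testing time.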